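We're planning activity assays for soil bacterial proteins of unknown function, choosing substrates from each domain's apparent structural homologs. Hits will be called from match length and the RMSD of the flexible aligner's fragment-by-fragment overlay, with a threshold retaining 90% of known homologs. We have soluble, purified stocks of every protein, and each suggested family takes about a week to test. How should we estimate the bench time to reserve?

Expression trouble usually dominates such schedules, but your purified stocks remove it. Your timetable depends instead on a shortlist drawn up after every candidate has been remodelled for the best possible agreement. Leniency meant for imperfect true matches extends equally to impostors. If their individual pieces are commonplace, they need only have those pieces shifted to pass.

Short runs of helix and strand recur in unrelated proteins, so your overlay will give many of them low RMSDs. To retain 90% of homologs, you will have to admit more false families than necessary, at a week apiece. You might also take a string of negative assays to mean that a protein is inactive, when it was offered the wrong substrates. There is no general figure for the excess, so I wouldn't simply pad the calendar.

Rescore before you book. The flexible aligner's residue correspondences are worth keeping, but the RMSD should come from one rigid fit of the untouched structures. Merely tightening the bend allowance won't substitute for that. Export the N matched pairs, preferably before any final extension under a rigid distance cutoff. Fetch their original Cα positions, centre each set, and find the single best rotation with every pair included. Retrain the threshold and m for RMSD − mN at 90% sensitivity, and inspect candidates with large hinge motions, whose domains may need separate scoring. Then count the suggested families that survive for each protein, and reserve a week for each.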